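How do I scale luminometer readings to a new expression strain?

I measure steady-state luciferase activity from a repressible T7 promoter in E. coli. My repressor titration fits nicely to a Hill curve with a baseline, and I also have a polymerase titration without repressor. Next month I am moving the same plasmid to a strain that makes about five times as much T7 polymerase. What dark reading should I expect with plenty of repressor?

Expect roughly five times the signal above background, so don't reuse your baseline. T7 leak scales with drive, x = polymerase/K_A, even after the bright reading saturates, and extra repressor won't eliminate it.

Fit G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with R as repressor. Get α, background β, the core constant K_A and a free m from your polymerase titration. Your repression curve gives K_R, n and δ = (baseline − β)/x, provided repressor was still rising along the plateau. The new floor is β + 5δx, using your old x. This scaling has had limited testing across polymerase levels, so measure it once moved.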